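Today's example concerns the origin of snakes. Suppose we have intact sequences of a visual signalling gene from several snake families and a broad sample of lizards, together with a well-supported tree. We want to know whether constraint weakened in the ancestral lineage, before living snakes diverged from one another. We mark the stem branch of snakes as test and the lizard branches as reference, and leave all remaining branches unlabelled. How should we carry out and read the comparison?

Seeing several families in the alignment, you might wonder whether each needs its own run. Recall when that matters. If we put a whole clade into the RELAX test set, all its branches share one intensity parameter, K. One subclade can then make the result say intensification while its sister is significantly relaxed, and we have to test them separately to find out.

Now look at what we marked. It is one ancestral branch. The living families help us infer the changes along it, but their own branches do not share its K. We have no pooled lineages to pull apart, and testing each family would answer a question about a later period.

So we run the ordinary analysis. We fit ω(test) = ω(reference)^K, where ω is dN/dS, and compare it with K fixed at 1 using a likelihood ratio test. A significant K below 1 supports relaxation on the stem, and one above 1 supports intensification. A single branch may carry little information, so a nonsignificant answer leaves our question open.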